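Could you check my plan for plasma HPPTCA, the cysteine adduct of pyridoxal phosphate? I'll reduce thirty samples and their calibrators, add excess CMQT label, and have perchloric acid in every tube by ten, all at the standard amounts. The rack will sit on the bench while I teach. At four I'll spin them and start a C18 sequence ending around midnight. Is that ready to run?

Reactive ingredients will be sharing a tube for hours, which can make a reading depend on when it is taken. Plant biologists meet this when roots chop up a chitin fragment during the very test of their sensitivity to it.

In your assay, leftover CMQT slowly labels HPPTCA after acidification, so early injections read low while cysteine looks steady. To bias a sequence, however, that reaction must still be under way. It levels off after about five hours at room temperature, and the peak then holds for at least 48. Your tubes will have stood for six hours before the first injection, and you finish well within the stable period. Run it as written.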